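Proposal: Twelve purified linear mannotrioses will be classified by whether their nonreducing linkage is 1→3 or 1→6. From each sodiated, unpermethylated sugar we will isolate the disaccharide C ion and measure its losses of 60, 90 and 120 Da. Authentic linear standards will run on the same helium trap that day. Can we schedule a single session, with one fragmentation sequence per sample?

Review: These assignments rest on fragments of fragments, whose spectra can reflect their parentage as well as their linkage. Where that happens, a second route has to be budgeted. The relevant instance, still unexplained, is a 1→6 mannose that gives about 4:6:1 after losing its 3-arm, and so looks partly 1→3.

That requires a 3,6-branched residue from which an arm can be cut. Your chains are linear, so none of their ions can have that history, and there is no cleavage order to reverse.

Book the single session. Compare with your standards as planned, expecting about 5:3.5:1 for 1→6 and, for 1→3, a 90 Da loss at least five times each of the other two.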